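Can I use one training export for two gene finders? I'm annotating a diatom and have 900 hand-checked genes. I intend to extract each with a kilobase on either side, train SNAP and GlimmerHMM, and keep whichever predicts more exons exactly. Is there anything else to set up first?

Choose flank length separately for each program. In Toxoplasma gondii, 1,000-base flanks leave SNAP's exon scores up to roughly ten points below those with 250, while GlimmerHMM's hardly shift. Diatoms may differ, so export identical genes with 250, 500 and 1,000 bases per side, fixing bad coordinates and rejected genes. Train both programs on every export, using three gene samples. Score exact exons within curated genes on a chromosome withheld from training. For each program, switch if a length wins by more than the spread between samples, and otherwise keep your kilobase.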